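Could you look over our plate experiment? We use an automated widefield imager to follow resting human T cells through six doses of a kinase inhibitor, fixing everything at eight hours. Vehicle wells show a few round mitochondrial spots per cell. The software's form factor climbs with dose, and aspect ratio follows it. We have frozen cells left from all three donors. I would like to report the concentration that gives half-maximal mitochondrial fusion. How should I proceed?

Your curve currently describes loss of roundness. Before labeling it fusion, find out whether the mitochondria get longer or smaller. Spots that bud or constrict during fission raise both of your indices, and that effect could also grow with dose.

1. Verify that the software calculates perimeter²/(4π × area), since some packages report the reciprocal. If vehicle wells are near 1, the score has almost nowhere to go but up. Two equal circles in contact score 2, exceeding the roughly 1.5 of a rod with a three-to-one length-to-width ratio.

2. Pull up raw images behind the largest values and look for tubules, buds, dumbbells and clumps. Widefield blur readily joins neighbors in a T cell's narrow cytoplasm, and imaging more wells will not remove that bias.

3. Put most of your effort into transmission electron microscopy. Prepare vehicle, a middle dose and a high dose from each donor, all fixed at eight hours. Begin with 100–150 profiles per condition and record maximum Feret diameter, the distance between the two farthest points on the outline. Examine donor means and entire distributions, since a section seldom captures an organelle's full length.

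4. Read those sizes against your curve. Lengthening with continuous tubules supports elongation. Shrinking as form factor climbs supports fragmentation.

5. If profiles shrink, test for associated mitophagy. Look for lost membrane potential, mitochondria within autophagic vacuoles, greater autophagic flux and fewer mitochondrial DNA copies.

6. Report a half-maximal concentration for reduced circularity, adding "consistent with fragmentation" or "consistent with elongation" as the sizes warrant. Rates of fusion require live recordings.

The geometric ambiguity holds on any microscope. Evidence for an actual reversal is sparse and comes from macrophages, so let your own size measurements decide what is happening in T cells.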